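When the quickest cases decide how long we watch, the slow ones get called incapable. On lipid vesicles, normal α-synuclein protein forms aggregates that light up a dye within a day. Some variants stay dark for about a week or more, for unknown reasons, and then far outshine it. Their early silence says little about their eventual capacity.

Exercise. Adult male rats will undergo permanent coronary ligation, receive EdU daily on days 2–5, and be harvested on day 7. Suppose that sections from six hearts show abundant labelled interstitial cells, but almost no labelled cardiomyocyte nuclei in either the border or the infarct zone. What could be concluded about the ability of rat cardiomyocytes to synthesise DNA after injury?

Solution. Two populations are being judged in a single interval that suits the faster. Interstitial cells, like the normal protein, prove that detection works. Cardiomyocytes could be lagging like the variants, though no common mechanism is implied. We could conclude only that few replicate on days 2–5.

There is good reason to suspect more. In ligated adult male FVB/NJ mice, first-week labelling falls roughly tenfold or more below a peak near days 12–15. Even that peak involves just 0.5% or so of border and 2% of infarct cardiomyocyte nuclei. Rat timing needs its own check, and unlike a dye that can be read continuously, EdU needs a fresh cohort for each interval. Stagger four-day windows over three weeks, with a constant dose and harvest delay, and count thousands of nuclei per zone against shams before reporting no response.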